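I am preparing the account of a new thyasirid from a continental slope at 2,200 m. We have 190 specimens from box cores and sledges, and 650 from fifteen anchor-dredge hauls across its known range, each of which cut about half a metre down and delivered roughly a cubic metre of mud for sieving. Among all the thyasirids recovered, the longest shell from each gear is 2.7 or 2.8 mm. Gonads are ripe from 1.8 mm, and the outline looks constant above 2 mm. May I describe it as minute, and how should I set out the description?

Yes, describe it as minute. A shared upper size is doubtful when it comes only from surface-skimming sledges and small cores, which can miss larger animals that lie deep or are scarce or patchy. Your dredges took large volumes of deep sediment across the range and gave the same limit. That limit covers all the thyasirids recovered, so larger shells have not simply been sorted under another name. The usual description is appropriate.

1. List the material by station, with position, water depth, gear and mesh. Include dredge penetration and sediment volume so that readers can see what supports the size statement.
2. Measure length, height and width on intact shells across the size range, using a calibrated microscope. Give the ranges and the number measured.
3. Plot the ratios of height and width to length against length. Use the sizes over which these level off, apparently above 2 mm, to characterise adult proportions.
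4. Describe the outline, beaks, lunule, posterior sulcus, hinge and sculpture from those shells, and note how younger ones differ.
5. Measure and illustrate the prodissoconch. Describe the gills, foot and lateral pouches from well-preserved animals.
6. Give the smallest ripe length separately from the maximum length, and say how ripeness was judged.
7. Choose an intact adult as holotype and paratypes spanning the growth series. Photograph them with scale bars and deposit them in a museum.
8. Compare the species with its relatives, using small size alongside shell and anatomical characters.

The diagnosis can begin: "Shell minute, to 2.8 mm long." In the remarks, add: "Gonads are ripe from 1.8 mm. Cores, sledges and deep-cutting dredges yielded essentially the same maximum length." You do not need additional sampling or a warning about uncollected larger adults before submitting.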